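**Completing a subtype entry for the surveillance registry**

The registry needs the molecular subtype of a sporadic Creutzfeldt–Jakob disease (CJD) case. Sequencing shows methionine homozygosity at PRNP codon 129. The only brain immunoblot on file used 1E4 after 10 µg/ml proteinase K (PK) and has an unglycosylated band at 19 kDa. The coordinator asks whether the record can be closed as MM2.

**Problem.** The genotype supplies "MM," but this blot cannot supply "2." Weak digestion, at 5–10 µg/ml, can lower the apparent 1E4 band of type 1 from 21 to 19 kDa. PK-sensitive abnormal PrP can look similar. An MM1 case could therefore be registered as MM2.

**Interim entry.** Submit the genotype, band size, antibody and digestion conditions. Leave the subtype undetermined, with no provisional label.

**Remedy.** Find out which band outlasts doses above 25 µg/ml. Digest equal amounts of the case and of type 1, type 2 and non-CJD controls at 0, 5, 10, 25, 50 and 100 µg/ml (37 °C, one hour). Blot separately with 1E4 and 3F4. Use doses where both positive controls type correctly and the negative is clear, generally at least 50 µg/ml.

- A change to 21 kDa supports MM1.
- A stable 19 kDa band confirmed by 3F4 supports MM2.
- Survival of both raises the possibility of mixed types.
- Loss near 25 µg/ml with negative 3F4 calls for further tests, such as immunohistochemistry against non-CJD tissue.

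**Caution.** Documentation of this artifact is limited, so check your own type 1 control for it.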